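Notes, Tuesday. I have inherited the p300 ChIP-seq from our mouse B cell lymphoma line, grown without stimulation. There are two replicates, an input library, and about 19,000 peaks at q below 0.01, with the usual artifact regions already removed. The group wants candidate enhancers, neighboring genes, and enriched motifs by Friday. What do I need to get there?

These reads come partly from p300 recruited to exposed regulatory DNA and partly from whatever else survives the pulldown. Input does not model all of that background, so my q cutoff cannot tell me how many peaks would validate. A quarter or more could sit in closed chromatin, mostly far from promoters. Annotating everything would put them straight into my enhancer table.

So I first need a DNase map. Primary mouse B cells should serve if our line has none. I will reduce each peak to its best 250 bp, retain those directly overlapping a sensitive region, and file the others separately. Only the retained set gets genes assigned. I will count losses and search motifs separately for distal sites and those within 500 bp of a start site.

This will cost some real sites, and direct testing of discarded peaks is thin. I will request qPCR in two fresh ChIPs on a dozen random regions each from retained peaks, discarded peaks, and open regions lacking peaks. If the discards often reach twofold over negative controls, I must rethink the map or the filter.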